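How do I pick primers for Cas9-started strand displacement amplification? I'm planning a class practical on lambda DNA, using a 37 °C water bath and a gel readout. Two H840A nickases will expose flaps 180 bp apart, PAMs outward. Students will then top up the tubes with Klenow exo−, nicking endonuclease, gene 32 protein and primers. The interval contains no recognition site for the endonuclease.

Best answer. People usually warn about the endonuclease nicking inside the amplicon, but your sequence rules that out.

The important detail is topping up, because nothing clears away the protein from the previous step. Anything still clamped to a template can become the end point for copying, so later primers have to be designed against the shortened copy.

Cas9 seems to behave this way, although that is inferred from which primers work. A strand begun at one flap would lack the other flap's sequence. Primers matching little besides the flaps couldn't bind it, particularly with gene 32 protein destabilizing duplexes, and your class would see empty lanes despite pipetting correctly.

Sketch both first-round strands, ending each at the inner edge of the opposite protospacer. Give each primer a 5′ nicking-site tail and about 16 flap-complementary bases, without fussing over their Tm. Then carry its 3′ end onward until it overlaps the other primer's sketched strand by roughly 15–25 bases. Calculate the nearest-neighbor Tm for that overlap only, and order the pair once both values are above 50 °C, the practical threshold for these enzymes.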